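Dear Student,

Calipers closed around a mouse's cheek can report a sizeable tumour where almost none exists. The jaws enclose muscle as well, and repeating the reading merely measures that muscle again. It takes imaging to tell how much is growth.

Something similar happens when alginate is precipitated from a mild seaweed extract with calcium. Other substances come down too, so the balance flatters the yield until someone analyses the pellet. In both cases, the method cannot distinguish its target from the surroundings.

Now to your plan.

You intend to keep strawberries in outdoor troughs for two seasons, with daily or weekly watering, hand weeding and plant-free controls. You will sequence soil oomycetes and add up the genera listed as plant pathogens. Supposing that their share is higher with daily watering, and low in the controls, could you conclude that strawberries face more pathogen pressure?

Your sum is equally undiscriminating, and whatever extra it takes in will be credited to the target. Strawberry pathogens are your tumour or alginate, while parasites of any other plant are the muscle or impurities. If frequent watering favours moss and its parasites, you would overstate the threat to the crop.

For oomycetes this is only a suspicion. Among soil fungi, though, one taxon that probably lives on moss can supply most of a treatment effect. Pulling weeds leaves moss in place, and plant-free troughs offer a different habitat, so neither clears you.

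Score moss and liverwort cover, rank taxa by their contribution to the difference, and read up on the leaders' hosts. Repeat the analysis without the top contributor and any specialists on other plants. Claim greater pressure only if plausible strawberry pathogens increase.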